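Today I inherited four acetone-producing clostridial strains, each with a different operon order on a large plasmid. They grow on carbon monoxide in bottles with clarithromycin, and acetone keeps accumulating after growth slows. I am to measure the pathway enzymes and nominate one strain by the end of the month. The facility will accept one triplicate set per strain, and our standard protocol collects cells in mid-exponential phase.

A quick mid-exponential ranking could favor a strain whose expression later collapses. Clarithromycin does not guarantee sustained expression, and late differences may determine which strain produces best.

I will run pilot growth curves, then harvest triplicates as each strain enters stationary phase, with gas available and before density falls. I will compare enzyme abundance per microgram of soluble protein, remembering that a low value could mean either fading or a weak start. Support for this timing is limited, especially between plasmids in bottles, so I will check final titers and follow them if they disagree.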